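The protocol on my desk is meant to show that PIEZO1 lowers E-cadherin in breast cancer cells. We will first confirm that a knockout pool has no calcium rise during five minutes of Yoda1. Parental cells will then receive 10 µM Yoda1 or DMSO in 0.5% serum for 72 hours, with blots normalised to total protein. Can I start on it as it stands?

The genetic control drops out before the long treatment begins. It therefore certifies only the compound's opening action, and anything the compound does by another route over the next few days goes unchallenged.

Here I would assign the entire E-cadherin decrease to PIEZO1 on the strength of five minutes of calcium imaging. That could overstate the channel's share. Calcium's ability to regulate the marker wouldn't rule out a second route.

Yoda1's delayed effects commonly go away with the channel, but E-cadherin loss can be only partly prevented in a pool whose calcium response is absent. Labs differ for reasons that haven't been tested, so I can't assume either result.

The protocol needs amending. I'll carry knockout and scrambled-guide cells through the full 72 hours, each with Yoda1 and vehicle, in three independent experiments, confirming calcium loss at 10 µM each passage. I'll compare baselines and test the genotype-by-treatment interaction, matched by experiment. Only the decrease that knockout prevents gets attributed to PIEZO1. Any remainder goes to validated null clones before I call it off-target.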